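A label that remains detectable after leaving its carrier can make the carrier appear where it is absent. In plant roots, a red reporter intended for the endoplasmic reticulum partly remains free and crosses into surrounding cells. The resulting halo looks like weak gene expression in cells that may only have received the protein.

In larval zebrafish, wounding can turn existing muscle fibres temporarily red after red precursor cells have been destroyed. The damaged fibres probably admit protein from the dead cells, but are easily counted as new repair. In both, a recipient is mistaken for the real thing.

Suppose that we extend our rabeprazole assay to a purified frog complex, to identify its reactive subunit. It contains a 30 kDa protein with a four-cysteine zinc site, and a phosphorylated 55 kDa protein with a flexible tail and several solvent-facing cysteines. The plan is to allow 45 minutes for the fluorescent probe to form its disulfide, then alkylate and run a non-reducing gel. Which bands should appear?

The bond can be exchanged throughout that wait, so the gel may show recipients along with the source. The zinc site resembles the expressing root cell, and free thiols the cells around it. Suspect a weak, spread-out 30 kDa band, with a halo in the form of a 55 kDa band that could be misreported as a target.

A gel has none of the spatial clues that expose borrowed label in a cell, so stop the transfer. Keep N-ethylmaleimide (NEM) present throughout a brief labelling. It caps free thiols, while zinc ligands largely resist and still bind probe. This needs confirming for each new complex.

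1. Dilute protein to 0.2 mg/mL in 50 mM Tris, 150 mM NaCl, pH 7.5, without reductants or chelators.
2. Treat aliquots with 0, 1, 10 and 50 mM fresh NEM for 10 minutes at room temperature.
3. Leaving the NEM in, add probe to 1 µM for 2.5 minutes.
4. Add non-reducing sample buffer immediately and run the gel.
5. Assign the target at the lowest NEM concentration that labels sharply and selectively.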